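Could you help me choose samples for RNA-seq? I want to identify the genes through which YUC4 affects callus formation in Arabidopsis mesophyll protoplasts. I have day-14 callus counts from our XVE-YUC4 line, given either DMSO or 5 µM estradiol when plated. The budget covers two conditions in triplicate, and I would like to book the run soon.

Most people would sequence estradiol against DMSO. However, XVE can leak enough of an auxin enzyme to promote callus without inducer. That contrast could then compare a helpful dose with an excessive one, giving you genes that respond to too much auxin.

Settle the phenotype first. Culture wild type and your line in parallel at equal density. Leave one well of each untreated, and give others 0, 0.1, 1 or 5 µM estradiol in 0.1% DMSO. Treat one set at plating and another just before the first divisions, around day 4, which may be more effective.

Calculate calli per protoplast plated across three independent isolations. Test line against wild type under every treatment, including zero estradiol, blocking by isolation and correcting for multiple tests. Measure YUC4 by RT-qPCR in wild-type, uninduced and induced cells.

Then sequence the two genotypes under the treatment giving the clearest gain, even if it involves no estradiol. Confirm that gain in an independent line beforehand, or you may be profiling an insertion effect.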